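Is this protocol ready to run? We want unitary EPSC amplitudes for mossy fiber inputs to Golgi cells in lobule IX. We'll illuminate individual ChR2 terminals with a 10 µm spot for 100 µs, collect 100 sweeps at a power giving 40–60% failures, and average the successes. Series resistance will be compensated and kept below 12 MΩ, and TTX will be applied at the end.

Best answer: Most people would ask about clamp error, but your series resistance is fine for currents this small.

I'd look harder at the assumption that stimulus strength changes only how often you get a response. When you excite an output structure directly, strength can also change how much it delivers each time.

At this synapse, flashes that fail half the time can produce delayed, poorly timed, miniature-sized currents. The likely reason is reduced calcium entry during a sluggish depolarization. You could underestimate strength two- to threefold, and TTX wouldn't reveal it, since dependence on sodium channels doesn't establish normal release.

So change the protocol to allow for graded release. Reports from other labs are mixed, so see what your own terminals do. Run an ascending energy series at every site, with 80–100 sweeps per step, because the energy needed can vary twentyfold. Take amplitudes from the first level where both success size and failures have flattened and jitter is around 0.1–0.2 ms. About 15% failures may remain. Then establish isolation at that energy by stepping the spot sideways, 2 µm at a time, looking for loss of the response within one spot width.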